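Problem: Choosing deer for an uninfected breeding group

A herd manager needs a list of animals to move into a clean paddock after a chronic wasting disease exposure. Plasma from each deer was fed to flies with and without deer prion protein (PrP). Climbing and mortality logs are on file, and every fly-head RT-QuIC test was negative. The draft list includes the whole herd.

Likely fault: The list relies on a readout suited to brain. Infected plasma can leave fly RT-QuIC negative while hastening climbing decline and death.

Remedy: Hold the move. Compare each animal's per-vial climbing slopes with matched uninfected plasma, checking that known infected plasma worked. Exclude deer whose plasma significantly accelerates decline in PrP flies but not in same-driver non-PrP flies, treating reduced survival as support. Confirm these presumptive positives independently in donor samples. Label unaffected samples "not detected". Sensitivity is unknown, so this assay alone cannot certify a clean group.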